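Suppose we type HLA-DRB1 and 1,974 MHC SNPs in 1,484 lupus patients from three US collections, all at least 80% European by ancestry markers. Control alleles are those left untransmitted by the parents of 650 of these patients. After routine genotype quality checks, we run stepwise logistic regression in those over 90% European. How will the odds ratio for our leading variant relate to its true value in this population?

Picking the best of nearly 2,000 variants and estimating its effect in the same data invites the winner's curse, but that matters mainly when a variant needs luck to be selected. Your leader will probably be DRB1*03:01 or a close proxy, with a control frequency near 12% and an odds ratio around two. With up to 1,300 control chromosomes and over twice as many from cases, the standard error of the log odds ratio is roughly 0.1. A signal six or seven standard errors from zero would be found almost every time, and choosing among correlated proxies adds little inflation.

Ancestry also deserves thought, because the controls come from only some families, and a 90% European threshold leaves north-south differences in HLA frequencies. However, those families' patients are matched by construction. The remaining patients would need a background frequency about two percentage points different to shift the odds ratio by even 10%, which takes a substantial difference in origins. Comparing patients with and without typed parents would reveal that.

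Nor should the parents' relationship to patients dilute the effect appreciably. For a rare disease, enrichment for risk alleles falls on the transmitted chromosomes, leaving the untransmitted ones close to population frequencies unless families were heavily selected for multiple cases.

I would expect your leading odds ratio to be close to its true population value, within sampling uncertainty of roughly 20%, with at most slight inflation. Weaker variants entering later in the stepwise model are more likely to be overestimated.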